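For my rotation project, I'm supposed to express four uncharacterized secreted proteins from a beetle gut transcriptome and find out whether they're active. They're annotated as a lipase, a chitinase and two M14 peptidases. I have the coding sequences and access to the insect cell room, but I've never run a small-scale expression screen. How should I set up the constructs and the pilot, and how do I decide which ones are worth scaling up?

I'd use baculovirus with secreted, His-tagged constructs. Check that each sequence is complete and retains its catalytic residues, since insects have many inactive enzyme homologs. Identify the signal peptides with SignalP, then clone each into pFastBac with its native signal or a melittin replacement. Keep the peptidase propeptides, which aid folding, and put their tags at the N-terminus after the signal, because carboxypeptidases can trim C-terminal tags. Tag the other two C-terminally.

Allow about a month. Make and amplify virus in Sf9 cells, then infect 25 mL Sf9 or High Five cultures at 1 to 2 million cells/mL and 27°C, using 1:100 and 1:1,000 virus dilutions. Blot medium and pellets with anti-His at 48, 72 and 96 hours.

Exchange the medium into neutral buffer and enrich on nickel beads. Try p-nitrophenyl butyrate for the lipase (confirming with a triglyceride), 4-methylumbelliferyl chitooligosaccharides for the chitinase, and hippuryl-Phe and hippuryl-Arg for the peptidases, with and without trypsin activation. Test pH 5 to 9, with commercial enzymes as positive controls. Process an unrelated virus infection identically, because baculovirus makes its own chitinase and protease.

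Scale up anything secreted intact with activity clearly above that control, ideally at 1 mg/L or more. If a protein stays in the pellet, swap its signal peptide. If it is secreted but inactive, try other substrates before dropping it.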